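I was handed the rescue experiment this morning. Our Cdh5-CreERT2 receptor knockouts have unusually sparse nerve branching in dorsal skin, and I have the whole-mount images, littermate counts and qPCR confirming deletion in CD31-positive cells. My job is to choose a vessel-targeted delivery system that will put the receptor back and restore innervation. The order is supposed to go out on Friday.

Deletion was checked only in CD31-positive cells. That misses perineurium, which expresses VE-cadherin and also recombines with this driver. Losing a receptor there can change branching, so even perfect vascular delivery might rescue nothing. The precedent is thin, and I need to test our gene.

Before ordering, I'll add a reporter, sort on it, and check receptor loss in Krt19-positive, Pecam1-negative cells. If they lose it, I'll try Krt19-CreERT, remembering that sparse deletion makes a negative inconclusive. Choosing vessels needs a driver verified to spare perineurium. For now, my target is "Cdh5-expressing cells."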